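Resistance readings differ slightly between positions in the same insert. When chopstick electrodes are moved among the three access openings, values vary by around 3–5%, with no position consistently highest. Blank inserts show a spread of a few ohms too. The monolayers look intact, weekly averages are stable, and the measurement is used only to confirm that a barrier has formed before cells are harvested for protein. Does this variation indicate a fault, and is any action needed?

No, this is normal variation for chopstick electrodes, and nothing needs fixing. The current passes unevenly through the membrane, so small changes in electrode depth, angle and spacing shift the reading. Your blanks show the same effect without cells, and with intact monolayers and stable weekly averages, a 3–5% spread won't affect your decision that a barrier has formed.

Carry on with a consistent routine:

- Take one reading at each opening and average the three, treating that as one value for the insert.
- Subtract the mean blank resistance, then multiply by membrane area to get Ω·cm².
- Hold the electrode upright, with the long tip just touching the well bottom and the short tip submerged but clear of the cells.
- Keep medium volumes and time out of the incubator similar, since resistance rises as the plate cools.

If an insert ever sits right at your harvest threshold, go by the average rather than the best of the three readings. It would only be worth investigating if the spread became much larger than usual, readings drifted with the electrode held still, or an insert fell well below its previous value. For unstable readings, cleaning the tips and checking the battery are the first steps. As things stand, go ahead and harvest as planned.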